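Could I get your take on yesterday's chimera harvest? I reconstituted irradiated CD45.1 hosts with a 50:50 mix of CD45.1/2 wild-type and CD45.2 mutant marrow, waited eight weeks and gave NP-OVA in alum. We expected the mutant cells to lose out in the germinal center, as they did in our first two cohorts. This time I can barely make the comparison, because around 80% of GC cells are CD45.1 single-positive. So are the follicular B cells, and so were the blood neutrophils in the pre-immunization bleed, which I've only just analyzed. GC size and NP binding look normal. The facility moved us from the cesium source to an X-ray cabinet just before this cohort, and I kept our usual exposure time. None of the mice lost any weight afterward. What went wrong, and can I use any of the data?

The hosts were almost certainly underirradiated. CD45.1 single-positive cells are host, and 80% host neutrophils means their stem cells survived. Exposure times don't transfer between machines.

You may still be able to compare mutant with wild-type within the donor gates, normalizing each mouse's GC ratio to its follicular ratio. With a few hundred donor GC events per mouse, report it separately as supporting data, since host competition differs.

Before repeating, get dosimetry with your actual filter, shelf and holder. Pilot two doses of about 4.5 to 5 Gy, three to four hours apart, since X-ray and cesium doses aren't biologically equivalent. If the original dose proves adequate, check marrow viability and injections. Require over 90% donor neutrophils and B cells before immunizing.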